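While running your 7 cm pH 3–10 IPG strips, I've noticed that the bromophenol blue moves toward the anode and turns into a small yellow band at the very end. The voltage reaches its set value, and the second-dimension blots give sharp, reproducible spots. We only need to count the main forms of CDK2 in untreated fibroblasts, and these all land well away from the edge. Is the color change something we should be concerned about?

No, the color change is normal, and you can carry on as you are. Bromophenol blue is a pH indicator as well as a tracking dye. It is negatively charged, so it migrates toward the anode, where it meets the acidic end of the gradient. It is blue above about pH 4.6 and yellow by about pH 3, so a small yellow band at the tip of a pH 3–10 strip is just what you'd expect.

The dye moves much faster than proteins do, so its arrival only shows that current has flowed. The better evidence of good focusing is what you already have: the voltage reaches its set value, and the spots are sharp and reproducible. Your CDK2 forms also land well away from that end, so the band won't affect your count.

Keep the same sample load and focusing program, and note the total volt-hours so that you can match them between runs. When counting, take a short and a long exposure of each blot, since the first separates strong neighboring spots and the second reveals weaker ones. I'd then report the forms that appear consistently in about three independent lysates.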